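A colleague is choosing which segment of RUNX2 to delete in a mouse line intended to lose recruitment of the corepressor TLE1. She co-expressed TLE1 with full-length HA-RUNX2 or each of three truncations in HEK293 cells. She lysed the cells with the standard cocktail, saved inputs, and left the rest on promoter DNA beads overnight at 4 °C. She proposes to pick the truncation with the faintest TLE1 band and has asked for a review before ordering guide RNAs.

Picking the faintest band is customary, but it may select the least stable protein while missing the recruitment domain. A truncation can be degraded on its own in cold lysate, because standard cocktails leave the proteasome largely uninhibited. Her inputs were saved too early to reveal this, and dividing by a nearly absent bait band will not repair the data.

I recommend holding the order and repeating the experiment. She should dilute a 10 mg/mL DMSO stock of MG-132 1:500 into every lysate and binding buffer, controls included, while keeping the cocktail. Support for this remedy is limited, so she should first run it beside a DMSO control. Whole reactions, with their beads, should show nearly unchanged HA and TLE1 signals from start to finish. Any persistent loss calls for shorter binding or different inhibitors.

She should also confirm that her promoter fragment supports recruitment by intact RUNX2. Since each construct may change TLE1 abundance, the score should be bound TLE1 over input TLE1, minus that ratio without RUNX2. Only scores obtained at similar bait recovery should guide the mouse design.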